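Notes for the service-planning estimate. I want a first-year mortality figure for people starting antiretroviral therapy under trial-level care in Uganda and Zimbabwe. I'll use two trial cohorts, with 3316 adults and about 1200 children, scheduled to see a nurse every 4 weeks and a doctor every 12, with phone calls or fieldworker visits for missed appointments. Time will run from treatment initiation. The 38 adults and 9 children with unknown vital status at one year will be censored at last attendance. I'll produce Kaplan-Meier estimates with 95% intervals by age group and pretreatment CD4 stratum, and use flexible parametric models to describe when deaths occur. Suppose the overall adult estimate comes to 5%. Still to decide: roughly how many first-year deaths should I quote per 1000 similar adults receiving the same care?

The 38 adults with unknown vital status deserve a quick check, because people who disappear from HIV care can be the sickest, and censoring assumes they fare like those who remain. Here they are only 1.1% of the cohort, against roughly 166 deaths implied by a 5% estimate. If every one had died, mortality would be about 6.1%. If a quarter had died, which is five times the overall risk, it would be about 5.3%. That smaller shift sits well within the sampling uncertainty, and even the implausible extreme leaves the planning figure of similar size. The nine missing children do not enter the adult estimate. Censoring at last attendance is adequate.

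Multiplying 5% by 1000 gives 50 deaths, and a cohort this large gives a 95% interval of roughly 4.3–5.8%, to be replaced with the Kaplan-Meier interval when available.

I will quote about 50 first-year deaths per 1000 adults starting therapy, with an interval of roughly 43–58, for a similar pretreatment CD4 mix and the same level of care.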